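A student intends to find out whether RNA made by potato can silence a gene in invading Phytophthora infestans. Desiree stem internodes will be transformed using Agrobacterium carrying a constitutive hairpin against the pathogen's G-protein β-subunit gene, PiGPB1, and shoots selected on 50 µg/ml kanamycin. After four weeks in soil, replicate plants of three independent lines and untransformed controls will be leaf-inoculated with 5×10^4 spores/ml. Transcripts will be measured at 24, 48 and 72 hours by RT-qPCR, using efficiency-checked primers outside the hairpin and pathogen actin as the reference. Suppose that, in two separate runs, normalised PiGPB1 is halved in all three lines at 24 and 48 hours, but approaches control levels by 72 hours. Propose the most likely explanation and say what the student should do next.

If this result turned out to be misleading, I would look first at the ratio of PiGPB1 to actin. Actin corrects for how much pathogen is present, but not for its developmental stage, and PiGPB1 expression varies through the life cycle. Slower infection on the transgenic plants could therefore change the ratio without silencing. However, PiGPB1 is strongly expressed in spores, so delayed germination or growth would more likely raise the early ratio than halve it. Stage differences deserve a check, but are a less natural explanation.

The other thing untransformed controls cannot reveal is an effect of tissue culture or transformation. That would have to lower this transcript by the same amount, on the same schedule, in three independent lines. Insertion effects and somaclonal variation are very unlikely to do so, and a general effect of the vector is only a modest possibility. Your primers lie outside the hairpin, so the plant's transgene RNA should not contribute to the measurement.

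The likeliest explanation is real, partial host-induced silencing that fades as infection changes. During the first two days, P. infestans feeds on living cells through haustoria, giving plant RNA an opportunity to enter. At around 72 hours it is turning necrotrophic, so donor cells are dying while a growing share of the pathogen has little contact with living tissue. The rebound need not mean that the hairpin has stopped being expressed.

Next, I would have the student confirm hairpin-derived small RNAs in uninfected leaves and repeat the time course with an unrelated-hairpin line, a second pathogen reference gene, and stage markers such as Avr3a and NPP1. Sampling the living lesion margin separately from the dead centre at 72 hours would test the explanation, since knockdown should persist better at the margin. Lesion size, pathogen biomass and sporulation will then show whether the silencing affects disease.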